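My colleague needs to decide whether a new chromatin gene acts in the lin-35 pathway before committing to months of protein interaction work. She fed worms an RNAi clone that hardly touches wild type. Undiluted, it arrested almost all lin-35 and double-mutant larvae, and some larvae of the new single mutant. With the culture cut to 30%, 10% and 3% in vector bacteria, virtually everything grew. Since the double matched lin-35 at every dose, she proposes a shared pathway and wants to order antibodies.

There are no plates between 100% and 30%, and the entire response disappeared inside that gap. The strains matched only at the ceiling and the floor, where different sensitivities look alike. The pathway question is still open, so the order should wait.

With a weak clone, even lin-35 may barely exceed the knockdown needed for arrest. A reduction of only a third can be enough to release most larvae. How widely this holds is uncertain, so she should check by feeding lin-35 density-matched mixtures containing 100%, 85%, 75%, 67% and 50% RNAi culture, going lower only if arrest remains high.

The working dose is the strongest that arrests roughly 5–20% of lin-35. She should compare the double and both singles there, on plates seeded together, at a moderate temperature and with vector-only controls.

If the double clearly exceeds both singles, and a second weak clone agrees, that favors separate pathways, provided both alleles are null. If it still matches lin-35 at a responsive dose, her shared-pathway proposal becomes more reasonable.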